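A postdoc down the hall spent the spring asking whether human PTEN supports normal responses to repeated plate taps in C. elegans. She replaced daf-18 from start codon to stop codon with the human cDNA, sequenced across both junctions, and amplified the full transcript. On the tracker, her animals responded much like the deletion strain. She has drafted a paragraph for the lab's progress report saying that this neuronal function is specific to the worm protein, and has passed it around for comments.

That paragraph would blame the protein for what may be a failure of the construct. Human PTEN can improve tap responses at single copy, yet look null when its cDNA sits between the daf-18 promoter and 3′ UTR. Clean junctions and a complete transcript do not establish that enough protein is made.

She should rebuild the locus so that the native promoter drives GFP::T2A joined in frame to PTEN, ending with a stop codon and the unc-54 3′ UTR. The loxP-flanked selection cassette, with neomycin resistance and pharyngeal GFP, should remain downstream. This is the configuration that rescues. Higher protein output is a plausible but unproven reason, and the UTR alone may not account for it, so she should keep every component.

She should then track the new line, wild type and a matched null lacking only PTEN in one session, treating plates as replicates and allowing for incomplete rescue. If it still fails, she can overexpress the cDNA in neurons from an extrachromosomal array. Rescue by the array would point back to expression design. Meanwhile, the claim should come out of the report.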